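Reagents underperform wherever something stands between them and their target.

When a fish retina is stained for cell counting, any eye jelly left on it leaves the underlying cells faint. A crowded region can then be recorded as sparse, which probably explains some patchy maps of continuous cell bands.

Likewise, plant leaf hairs collected by gentle stirring take about an hour to show their pectin with Toluidine Blue, while vortexed hairs take minutes, probably because damage admits dye. Each readout reflects entry as well as content.

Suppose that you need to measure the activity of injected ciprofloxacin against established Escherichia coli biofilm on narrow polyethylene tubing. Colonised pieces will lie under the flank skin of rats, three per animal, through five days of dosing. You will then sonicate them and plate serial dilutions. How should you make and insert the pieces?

Here too the agent must reach a coverable surface. Ciprofloxacin takes the place of the dye, and the tissue and immune cells that plug stagnant tubing take the place of the jelly or undamaged cell. Such plugs probably shield staphylococci from vancomycin. Suspect an underestimate of killing here as well, although some drugs may enter adequately.

1. Cut 0.5 to 1 cm lengths and split them lengthwise before inoculation.
2. Insert every piece with its opened lumen down against the underlying tissue, without overlaps.
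3. In the pilot, include intact pieces and vehicle controls for both shapes. Greater killing on opened pieces would indicate restricted access.
4. Record plugging and orientation at removal.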